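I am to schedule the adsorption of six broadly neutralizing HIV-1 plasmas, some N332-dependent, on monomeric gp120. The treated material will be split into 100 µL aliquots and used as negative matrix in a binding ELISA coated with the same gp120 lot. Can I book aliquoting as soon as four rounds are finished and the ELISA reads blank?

I would be clearing antibodies with one subunit of a complex, and anything needing the complete structure could slip through. It reminds me of uncleavable matriptase, a protease that responds to its membrane-bound partner but not the soluble version, probably for want of a shared surface. N332 neutralizers can similarly outlast gp120 adsorption. Reports are inconsistent, so anyone mapping neutralization should check with glycan knockouts.

But that error requires the monomer to be standing in for the virus. Here the final assay uses the very protein I am adsorbing with. An antibody that ignores it cannot produce a gp120-specific signal, and I am claiming nothing about neutralization.

A blank ELISA therefore measures exactly what is wanted. I will book the four rounds, the usual plate and then aliquoting, and label the tubes as depleted of binding to this lot.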